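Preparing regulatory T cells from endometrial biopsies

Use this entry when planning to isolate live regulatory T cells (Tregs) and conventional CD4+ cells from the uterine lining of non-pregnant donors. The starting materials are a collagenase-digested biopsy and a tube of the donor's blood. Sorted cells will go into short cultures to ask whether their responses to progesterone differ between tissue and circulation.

Validate the tissue gate before collecting cells for culture. Some Tregs in collagenase digests of healthy, pre-labour human term decidua express CD127, so the customary CD25-high CD127-low gate drops those above its boundary. This is not established for non-pregnant endometrium, and even decidual results differ from lab to lab, so the choice here must come from your own biopsies.

1. Reserve an aliquot of digest and stain it for CD4, CD25, CD26 and CD127, alongside your viability and T cell markers. A single tube lets you judge both candidate gates on the same cells.

2. Fix, permeabilise and stain for FOXP3 and Helios. These Treg transcription factors provide the reference, but the need for fixation rules them out for the live sort.

3. Set one CD25-high threshold within viable CD4+ T cells. Moving it between candidates would confound the comparison.

4. Draw a CD25-high CD127-low gate and, separately, a CD25-high CD26-low gate that disregards CD127. The second is worth trying because, in term decidua, conventional cells express CD26 while Tregs have little.

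5. For each gate, divide its FOXP3/Helios double-positive count by its total count. This is purity, which tells you what would go into the culture.

6. Divide that same double-positive count by all double-positive CD4+ cells in the aliquot. This is recovery. Never skip it, since even a very pure fraction tells you nothing about Tregs sent to waste.

7. Try CD25-low/intermediate for conventional tissue cells, and inspect its FOXP3 and Helios staining in the same tube. This simple gate is workable in term decidua.

8. Sort the blood as usual, taking CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells, because those definitions suit circulating cells.

9. Weigh purity and recovery together, select the endometrial Treg gate, and save it as the project template.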